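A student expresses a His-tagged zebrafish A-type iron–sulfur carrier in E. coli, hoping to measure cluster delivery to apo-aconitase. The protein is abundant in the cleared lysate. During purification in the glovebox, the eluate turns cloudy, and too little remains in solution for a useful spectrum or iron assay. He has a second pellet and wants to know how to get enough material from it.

Losses like this arise when a well-expressed protein aggregates during handling, which can happen even without oxygen. His-tagged mouse ISCA1 can precipitate anaerobically but stay soluble and loaded in air, while ISCA2 behaves well in a glovebox. The cause is unknown and reports are mixed, so check each protein directly.

**1. What should he do with the second pellet?**

He should split it and run aerobic and anaerobic purifications with identical buffers. Simply repeating the first attempt risks losing everything again.

**2. If both halves give soluble protein, which should he use?**

He should overlay their UV-visible spectra first, since oxygen can convert a cluster or move it to other cysteines without unloading the protein. A mismatch favors anaerobic work, perhaps with another buffer. Given a match, he takes the higher cluster yield, calculated for one [2Fe–2S] per dimer as moles of soluble monomer × occupancy / 2. Occupancy is the lesser of iron and sulfide per monomer.

**3. What if only the aerobic half survives?**

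He should identify the cluster independently, for example by comparing induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy. The aconitase assay still runs anaerobically, with DTT and at least four irons per acceptor.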